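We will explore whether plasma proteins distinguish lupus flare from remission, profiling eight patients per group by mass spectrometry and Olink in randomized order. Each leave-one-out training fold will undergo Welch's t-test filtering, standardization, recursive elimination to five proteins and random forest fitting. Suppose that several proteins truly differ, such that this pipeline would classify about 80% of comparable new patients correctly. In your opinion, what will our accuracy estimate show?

I first want to know how a held-out patient differs from a new one. Filtering, standardization, elimination and fitting all happen inside each training fold, so the held-out patient has no influence on the model that classifies them. Randomized run order also makes a systematic assay difference between flare and remission unlikely. Each prediction is therefore a fair trial on a comparable patient.

Could training on nearly everyone flatter the result? The model I want to assess uses sixteen patients, and each validation model uses fifteen. That gives the validation models slightly less information, so I see no source of optimism there. Holding out more patients would probably lower the estimate, but only by assessing a more poorly trained model. The overlap between folds correlates their errors, which affects precision without leaking the test label.

One difference does not cancel across folds. Whichever patient I remove, their class has seven training members against eight in the other, so the forest always leans slightly towards the wrong answer. That can matter when there is no signal, but with proteins informative enough to support 80% accuracy, it should flip only borderline cases. My rough expectation is a cost of a few percentage points, perhaps up to one patient.

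I expect your estimate to land near the true performance or slightly below it, most likely 12 or 13 correct out of 16, or about 75–81%. Each patient is worth 6.25 points, and the binomial standard error is about 10 points, with unstable protein selection probably adding some spread. Anything from roughly 10 to 15 correct would be unsurprising. I would read it as an honest but imprecise estimate of the pipeline's accuracy, even if the five selected proteins vary between folds.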